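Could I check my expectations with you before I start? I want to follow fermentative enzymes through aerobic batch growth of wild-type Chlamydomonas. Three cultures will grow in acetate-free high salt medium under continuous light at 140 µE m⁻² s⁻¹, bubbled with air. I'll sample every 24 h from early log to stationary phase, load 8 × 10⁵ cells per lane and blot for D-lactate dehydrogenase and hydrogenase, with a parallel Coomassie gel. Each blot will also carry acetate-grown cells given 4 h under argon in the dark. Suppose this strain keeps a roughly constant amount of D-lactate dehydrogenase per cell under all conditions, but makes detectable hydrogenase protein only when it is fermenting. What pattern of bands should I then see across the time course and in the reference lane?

Let's start with whether our cultures stay aerobic as they thicken. The familiar worry comes from bacteria and yeast, where more cells consuming an organic substrate eventually outrun aeration. Acetate-fed Chlamydomonas can do that too, especially in dim light. Here we have no acetate, continuous illumination and air bubbling, so the cells grow by photosynthesis and are net oxygen producers.

Could self-shading reverse that at stationary phase? We would need respiration to exceed both photosynthesis and oxygen delivery from the bubbles for long enough to accumulate hydrogenase. But respiration is fuelled by carbon the cells have fixed themselves, and mixing keeps moving them through the light. Limitation by light or carbon dioxide should bring net oxygen production towards zero, leaving the culture near air saturation. A dense pellet left in the dark could become anoxic, but ordinary prompt harvesting gives little time to make new protein.

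Next we have the loading. Equal cell numbers give equal total protein only if cell size stays constant, and Chlamydomonas varies with growth phase and carbon source. Our Coomassie lanes may therefore differ visibly. However, our assumption is constant enzyme per cell, so loading 8 × 10⁵ cells is exactly the right comparison, and we should not rescale the bands to total protein.

We should see a D-lactate dehydrogenase band of roughly equal intensity from early log to stationary phase in all three cultures, with a similar band in the reference lane. Hydrogenase should be undetectable throughout the time course and appear, at roughly 48 kDa, only in the reference, where four hours in darkness under argon induces fermentation. That positive band shows that the blank lanes are not simply a failed blot.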